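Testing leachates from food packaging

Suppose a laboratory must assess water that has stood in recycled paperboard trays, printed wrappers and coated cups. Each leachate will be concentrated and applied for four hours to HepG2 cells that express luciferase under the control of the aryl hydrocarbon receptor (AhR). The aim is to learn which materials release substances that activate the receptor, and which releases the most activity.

Most analysts would dilute the concentrates in growth medium, perhaps omitting serum for a cleaner blank. Yet serum-free DMEM alone can drive a HepG2 AhR reporter to some 200–300 times its PBS reading, despite dark storage from delivery onward. This is established for one line and may extend to others. Including 10% FBS damps the signal by an amount that varies between runs, which makes it an unreliable denominator for a faint leachate.

A quieter baseline comes from replacing the medium, for the four-hour exposure, with undiluted adult human serum or PBS lacking calcium and magnesium. Prepare triplicate wells of vehicle, extraction blank, reference agonist and each leachate. Within each fluid, calculate fold induction as mean treated signal divided by mean vehicle signal.

The two fluids are not interchangeable. An agonist can be far weaker in PBS, and samples can trade places. For this survey, therefore, screen in PBS, repeat every weak leachate and every proposed ranking in serum, and confirm the final order of materials by CYP1A1 mRNA.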